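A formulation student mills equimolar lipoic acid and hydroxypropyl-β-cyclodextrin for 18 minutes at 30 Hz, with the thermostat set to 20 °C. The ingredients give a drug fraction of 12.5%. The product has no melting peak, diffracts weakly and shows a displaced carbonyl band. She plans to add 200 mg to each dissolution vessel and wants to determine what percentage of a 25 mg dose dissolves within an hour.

Assay intact lipoic acid first, and calculate the dose from that result. The reason follows from how a dissolution percentage arises.

Let N be nominal loading and R the fraction recovered intact after milling. A powder mass m contains mNR of drug. If a fraction f dissolves, dividing by the nominal dose gives:

Apparent fraction dissolved = fmNR/(mN) = fR.

Complete dissolution therefore plateaus at R. Impact heating and shear can plausibly remove around two-fifths of the drug despite cooling, although that estimate has thin support and is no correction factor. DSC, XRD and FTIR cannot supply R, because depletion can mimic complexation.

To obtain it, sonicate several portions and an unmilled control in 1:1 methanol and water, filter, and run HPLC at 215 nm. Loading L is intact drug mass over powder mass, so R = L/N after moisture correction. Each vessel needs 25 mg/L of powder, meaning 25 mg divided by that loading.

If longer extraction and jar rinses leave a large deficit unexplained, try spray-drying or freeze-drying and assay again.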